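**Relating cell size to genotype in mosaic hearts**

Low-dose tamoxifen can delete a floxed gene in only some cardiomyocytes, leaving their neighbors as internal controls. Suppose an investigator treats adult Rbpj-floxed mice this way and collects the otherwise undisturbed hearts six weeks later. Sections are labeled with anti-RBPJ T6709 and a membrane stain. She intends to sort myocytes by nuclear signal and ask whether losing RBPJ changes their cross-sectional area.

The critical detail is the use of T6709 on resting myocardium. This clone reflects Notch activation, so even myocytes with normal RBPJ will mostly be sorted as deleted, blurring any size difference. Classify the cells with a total-RBPJ antibody instead, such as Cell Signaling's rabbit D10A4. Before measuring areas, confirm that it labels myocyte nuclei in Cre-negative hearts and non-myocytes in the mosaics. Because findings on T6709 vary among laboratories, also compare the two clones on neighboring sections of an undeleted heart.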